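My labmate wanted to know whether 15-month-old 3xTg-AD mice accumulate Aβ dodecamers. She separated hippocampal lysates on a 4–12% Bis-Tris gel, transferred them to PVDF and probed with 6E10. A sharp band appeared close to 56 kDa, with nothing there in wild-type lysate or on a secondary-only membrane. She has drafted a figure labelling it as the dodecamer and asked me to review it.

That label could credit Aβ with a band that contains none. These mice also express mutant human tau, and tau-only brain can yield a 6E10 signal near 55 kDa that would pass both her controls. She should add matched hippocampus from a tau transgenic without human APP, such as rTg4510, verifying by tau blot that it has at least as much tau. If a primary-dependent band appears there, hers should be excluded from Aβ measurements until identified. Evidence for tau cross-reaction is limited, and immunodepleting tau alongside a mock depletion would test it.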